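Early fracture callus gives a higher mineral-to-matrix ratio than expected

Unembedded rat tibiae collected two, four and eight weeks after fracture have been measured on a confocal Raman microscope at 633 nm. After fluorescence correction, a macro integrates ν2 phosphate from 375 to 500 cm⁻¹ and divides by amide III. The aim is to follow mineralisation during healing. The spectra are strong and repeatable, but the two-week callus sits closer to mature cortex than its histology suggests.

Likely cause: The macro is counting matrix as mineral. An organic shoulder centred near 393 cm⁻¹ occupies about 380–410 cm⁻¹, and its share of the integral is greatest where mineral is scarce. Do not move the baseline anchor into that range, because the raised line will subtract real phosphate. Trimming the window is only a partial cure, as matrix signal extends beneath the band.

Remedy: Give the shoulder its own fitted component, then exclude it.

1. Return to the corrected spectra. Remove any leftover slope with a line through 370–378 and 495–505 cm⁻¹, staying below the organic feature at 520–545 cm⁻¹.
2. Average the spectra and fit 375–500 cm⁻¹ using five Gaussians whose heights cannot go negative. Start the organic one at 392 cm⁻¹ and allow about 388–397 cm⁻¹. Try 420, 430, 450 and 460 cm⁻¹ for phosphate, capping the widths to keep these components from taking over the shoulder.
3. Apply this model to each callus and cortex spectrum, allowing only small changes in centres and widths.
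4. Add 1.0645 × height × full width at half maximum for the four phosphate Gaussians only. Use that total as the numerator, without assigning meaning to its individual parts.

Verification: Look for leftover structure at 380–410 cm⁻¹, and make sure new starting guesses barely change the total. The excluded area should rise and fall with amide III. Note the ν1 width too, since poorer crystallinity raises relative ν2 area.

This approach has had little testing and no independent calibration of mineral content, so check it on spare rat bone. A piece deproteinised in hypochlorite should fit without the fifth Gaussian. The spectrum of a piece demineralised in EDTA, scaled to your amide III band, estimates the organic signal still under the phosphate components.

If the fit stays unstable: Integrate 410–460 cm⁻¹ over the baseline from step 1, and report that some upward bias remains.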